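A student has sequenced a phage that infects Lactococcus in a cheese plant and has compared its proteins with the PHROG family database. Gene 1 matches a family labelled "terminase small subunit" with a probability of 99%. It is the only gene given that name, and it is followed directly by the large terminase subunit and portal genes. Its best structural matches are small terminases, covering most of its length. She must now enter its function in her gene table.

**When can a strong family match mislead?**
It misleads when the family is misnamed, because scores measure only similarity. A duplicated role, with neighbors and structures agreeing on another function, overrides the label. Thus phrog_800, a "terminase small subunit" in September 2021, is probably a deoxynucleoside kinase.

**Does that apply to gene 1?**
No, it does not. This is the sole small subunit, it adjoins the large one, and its structural matches agree.

**What should she enter?**
She should enter "terminase small subunit", assigned by homology, and move on.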